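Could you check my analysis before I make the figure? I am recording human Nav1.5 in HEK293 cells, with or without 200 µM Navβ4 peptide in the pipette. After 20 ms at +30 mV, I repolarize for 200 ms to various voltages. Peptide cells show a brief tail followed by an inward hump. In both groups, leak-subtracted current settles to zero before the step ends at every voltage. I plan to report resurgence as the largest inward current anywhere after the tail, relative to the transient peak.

Your plan is sound. Searching the rest of the step causes trouble when a second inward current builds slowly and persists, as probable window current does in Nav1.9, because the search can land on that instead of the resurgent hump. Your traces settle to zero at all voltages in both groups, so you have no such competitor. Take the largest leak-subtracted inward current after the tail, divide it by that cell's peak transient current, and multiply by 100. Plot the result against repolarization voltage, with the peptide-free cells alongside.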